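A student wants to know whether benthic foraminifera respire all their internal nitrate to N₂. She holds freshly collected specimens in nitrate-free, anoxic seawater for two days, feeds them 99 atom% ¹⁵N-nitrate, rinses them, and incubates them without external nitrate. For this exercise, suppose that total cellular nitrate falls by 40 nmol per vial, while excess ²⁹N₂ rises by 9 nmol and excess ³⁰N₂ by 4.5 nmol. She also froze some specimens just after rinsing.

**1. Can she conclude that most of the nitrate became something other than N₂?**

No. The gas contains 9 + (2 × 4.5) = 18 nmol of excess ¹⁵N, apparently a 45% yield. However, the 40 nmol includes both isotopes. Nitrate accumulated in the sediment can outlast starvation and rinsing, and its nitrogen goes uncounted in the ¹⁵N tally.

**2. What must she measure first?**

She needs the labeled fraction of the starting store, f = ¹⁵N-nitrate / total nitrate. She should freeze and thaw at least three replicate groups of saved specimens, measure both quantities in each extract, and subtract nitrate carried in adhering water. Neither the tracer's purity nor a value from another organism can supply this number.

**3. If f is 0.50, what is the yield, and when is that answer valid?**

The yield is 18 / (0.50 × 40) = 90%, so most of the apparent deficit was unlabeled nitrogen in N₂. This requires constant f, which is reasonable without external nitrate uptake. She should propagate the uncertainty in f before interpreting the last 10%.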